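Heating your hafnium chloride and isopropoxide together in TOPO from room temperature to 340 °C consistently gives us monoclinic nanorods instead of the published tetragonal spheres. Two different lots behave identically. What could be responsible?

The likeliest cause is the gradual heating, so add the precursors to TOPO that is already hot. Monoclinic is hafnia's stable phase, and tetragonal survives only in very small crystals. Nucleation probably begins during your ramp, at temperatures that favor rods, and hot addition skips that window. A faster ramp may not be enough.

In a glovebox, mix 2 mmol of each solid and seal the powder in a transfer vessel that fits the flask. Heat 10 g of degassed TOPO alone to 340 °C under argon, using a thermocouple in the liquid, or to 390 °C for slightly smaller tetragonal particles. With vigorous stirring, tip in the powder all at once against an argon counterflow. Use a shield and vent into the hood, since flammable and corrosive vapors can come off quickly.

Start with a two hour hold, taking aliquots at 5, 15, 30 and 120 minutes, then cool to about 80 °C and wash with acetone. Expect rounded particles of 3 to 4 nm. If early spheres become rods, stop sooner and accept a lower yield. If rods are there from the start, check the temperature during addition.

If rods persist, suspect the TOPO, which your runs presumably shared. Its phosphonic and phosphinic acid impurities bind strongly and can promote elongated growth. Check it by phosphorus NMR, and run one comparison with TOPO recrystallized from acetonitrile.

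Third come moisture and stoichiometry. Dry the TOPO under vacuum at 100 to 120 °C for an hour before heating further. The isopropoxide is often an isopropanol adduct, so confirm the formula weight behind your 1:1 ratio. For 2 mmol, you need 0.95 g of the adduct and 0.64 g of the chloride.

Check the phase carefully by XRD or wide-area electron diffraction, because very small monoclinic particles give broad, merged peaks that can pass for tetragonal. Keep the electron dose low, since high-resolution imaging can turn tetragonal particles monoclinic.

If these changes fail and your application allows it, replace half or more of the hafnium with zirconium, which favors tetragonal spheres. If you only need round particles, try solvothermal synthesis in benzyl alcohol, which gives small, roughly ellipsoidal monoclinic ones.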